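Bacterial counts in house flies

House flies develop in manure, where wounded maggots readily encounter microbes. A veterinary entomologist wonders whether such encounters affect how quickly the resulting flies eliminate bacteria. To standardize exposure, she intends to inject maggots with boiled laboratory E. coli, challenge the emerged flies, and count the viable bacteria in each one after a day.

Boiling could remove the very effect she seeks. Adult protection in mosquitoes appears to require a larval stimulus that lasts through pupation, and dead E. coli may provide almost none. She should therefore inject live, tetracycline-sensitive cells, challenge with a resistant strain, and count on tetracycline agar to exclude the first inoculum.

Flies may behave differently, so she should compare boiled cells, undegradable microspheres, sterile medium and no treatment in parallel. If only live cells and microspheres lower the counts, persistence is the likely explanation.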